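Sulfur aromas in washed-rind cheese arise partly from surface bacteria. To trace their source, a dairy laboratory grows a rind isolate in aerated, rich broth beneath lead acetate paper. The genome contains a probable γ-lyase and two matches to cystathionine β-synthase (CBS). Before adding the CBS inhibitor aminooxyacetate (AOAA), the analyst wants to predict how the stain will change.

Read the matches' annotated reactions before predicting paler paper. Bacterial CBS matches are often the cysteine synthases CysK and CysM, which consume sulfide using the cofactor that AOAA attacks. If so, expect darker paper while the lyase remains active, even in rich broth, because staining reflects production minus consumption. Compare untreated cultures with cultures given 50 μM AOAA, keeping control stains unsaturated and correcting for cell density. This mechanism is inferred from one species, so check that deleting cysK also increases staining and that complementation reverses it.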